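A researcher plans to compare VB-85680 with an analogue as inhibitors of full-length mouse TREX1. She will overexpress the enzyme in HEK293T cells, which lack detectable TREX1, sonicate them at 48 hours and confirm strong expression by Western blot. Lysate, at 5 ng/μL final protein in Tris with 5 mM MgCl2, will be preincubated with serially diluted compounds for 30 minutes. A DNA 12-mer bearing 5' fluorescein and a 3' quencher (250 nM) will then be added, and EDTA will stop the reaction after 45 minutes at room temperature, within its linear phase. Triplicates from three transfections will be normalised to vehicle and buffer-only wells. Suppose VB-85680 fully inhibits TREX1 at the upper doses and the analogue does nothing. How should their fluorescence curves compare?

Let's start with what the probe reports. Cutting it separates fluorescein from the quencher, whichever enzyme does the cutting. With purified TREX1, we can assume all of that activity belongs to our target. Here we have whole-cell lysate, and lacking TREX1 doesn't mean HEK293T cells lack other nucleases. Buffer-only wells won't subtract their contribution, so complete TREX1 inhibition could leave a raised floor.

How high would that floor be? To make a full inhibitor look convincingly partial, host enzymes would need to supply perhaps a fifth or more of the vehicle signal. But we have strongly overexpressed a very efficient exonuclease, then diluted the lysate to 5 ng/μL, roughly a few tens of cells' worth per microlitre. The host nucleases are diluted too, and have only 45 minutes at room temperature. We would expect their share to be small. Because the reaction is still linear, we also haven't let TREX1 exhaust the substrate while the background catches up.

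A purified assay also assumes that enzyme and compound are freely available. Full-length TREX1 has a membrane anchor, and sonicated lysate contains membrane fragments and DNA that might bind compound or compete with the probe. However, the catalytic domain faces the cytosol and should remain largely accessible, and there is very little lipid or protein at this dilution. Any remaining competition might shift the apparent IC50, but would not erase the contrast between full inhibition and none.

So we expect VB-85680 to give a descending, roughly sigmoidal curve against log concentration, from vehicle-level fluorescence to near the buffer-only baseline, perhaps with a small residual signal. The analogue should stay flat at about 100% of vehicle activity. Mock-transfected lysate at the same protein concentration would measure any residual floor, but the planned comparison should distinguish the compounds clearly.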